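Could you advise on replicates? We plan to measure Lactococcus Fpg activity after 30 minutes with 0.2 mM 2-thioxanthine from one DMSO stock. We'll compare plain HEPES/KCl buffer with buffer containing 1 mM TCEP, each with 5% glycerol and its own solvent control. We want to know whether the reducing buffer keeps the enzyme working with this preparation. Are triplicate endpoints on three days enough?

A single reading can conceal protection when damage is merely slowed, because the protected sample eventually catches up. That happens with these stocks: a disulfide formed in DMSO oxidises the zinc finger, and equimolar thiols at best halve the rate of zinc loss at 10 mM compound.

It requires protection to be partial, however. You have fivefold excess TCEP over 0.2 mM compound, which is a condition that prevents inhibition, so an endpoint will serve.

Go ahead with your triplicates. Express each as a fraction of its own buffer's solvent control, average within each day, and compare the buffers using the three days as your independent replicates.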